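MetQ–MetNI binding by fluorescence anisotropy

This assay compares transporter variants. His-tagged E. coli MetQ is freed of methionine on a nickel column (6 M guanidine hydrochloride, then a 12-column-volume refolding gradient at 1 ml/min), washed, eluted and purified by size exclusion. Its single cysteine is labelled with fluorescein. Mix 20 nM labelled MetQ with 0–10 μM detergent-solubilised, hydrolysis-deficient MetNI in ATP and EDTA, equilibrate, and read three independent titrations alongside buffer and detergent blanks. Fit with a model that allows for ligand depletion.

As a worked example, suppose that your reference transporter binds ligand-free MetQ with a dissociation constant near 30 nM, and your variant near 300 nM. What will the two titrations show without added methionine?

Let's start with whether our MetQ is really empty, since it holds methionine tightly and a loaded fraction would bind the transporter differently. Guanidine unfolds the pocket while the protein is anchored, and flowing buffer carries the methionine away before refolding. We would need substantial carryover to distort the curves, which is unlikely after twelve column volumes, washing and size exclusion.

Next we ask whether the probe depletes the transporter, since 20 nM is close to the tighter dissociation constant. At half saturation, 10 nM MetNI is bound, so the midpoint in total transporter is the dissociation constant plus 10 nM. That is a noticeable shift for the reference and a trivial one for the variant, and our fit accounts for both. Meanwhile, EDTA and the mutation keep MetNI in its ATP-bound state.

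So we should see two rising, saturable anisotropy curves as MetQ joins the larger, more slowly tumbling complex. The reference reaches halfway near 40 nM total MetNI and the variant near 310 nM. At 10 μM they are about 99.7% and 97% saturated, with similar plateaus if the dye is equally mobile in both complexes. The fits should return about 30 and 300 nM, showing tenfold weaker binding by the variant.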